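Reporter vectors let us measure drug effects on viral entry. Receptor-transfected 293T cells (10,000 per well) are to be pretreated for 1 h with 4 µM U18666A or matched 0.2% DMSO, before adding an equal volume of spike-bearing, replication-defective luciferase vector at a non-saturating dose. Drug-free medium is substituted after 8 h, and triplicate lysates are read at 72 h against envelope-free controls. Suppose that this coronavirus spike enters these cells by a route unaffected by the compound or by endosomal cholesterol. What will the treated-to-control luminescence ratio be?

Luminescence depends on how many vector particles enter and on how well the cells then express the reporter. U18666A blocks cholesterol export from late endosomes and lysosomes, but this spike's route is indifferent to that, so equal numbers of particles should enter treated and control cells.

The signal could still fall if the compound harmed the cells or suppressed reporter expression. The exposure is mild, however. Cells see 4 µM for one hour, then 2 µM for eight hours once the vector is added, and these low micromolar levels are generally well tolerated over such a period. They then spend about 64 h in drug-free medium, during which most of the measured luciferase is made. DMSO falls to 0.1% and is the same in both groups. Because the vector cannot spread and its dose is not saturating, the signal should remain proportional to the initial entry.

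After subtracting the envelope-free background, the treated-to-control ratio should be about 1, or 100% of control, within the ordinary scatter of triplicate wells.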